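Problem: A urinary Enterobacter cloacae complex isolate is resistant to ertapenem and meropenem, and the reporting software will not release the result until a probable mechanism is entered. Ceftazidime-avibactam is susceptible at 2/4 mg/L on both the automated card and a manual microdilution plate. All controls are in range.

The usual response is to enter a serine enzyme and dismiss metallo-β-lactamases, but some working metalloenzymes go unnoticed by both methods at the zinc levels of standard media. How often carriers read susceptible depends on the collection, so in any species enter class B as "less likely, not excluded". Run an NDM, VIM and IMP lateral flow assay or PCR before ceftazidime-avibactam is given. If it is positive, tell the prescriber the MIC is unreliable. Compare meropenem inactivation with and without EDTA before attributing the mismatch to zinc, since a truncated gene can also explain it.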